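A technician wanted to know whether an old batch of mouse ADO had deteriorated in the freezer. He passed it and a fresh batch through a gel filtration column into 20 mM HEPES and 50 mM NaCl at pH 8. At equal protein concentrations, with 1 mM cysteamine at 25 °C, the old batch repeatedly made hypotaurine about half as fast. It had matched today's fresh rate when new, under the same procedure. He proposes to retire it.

Most people would begin by dividing each initial rate by the protein concentration and comparing the batches directly. Here that is the right analysis.

Such a comparison can go wrong when the reactions contain substantially different amounts of glycerol, for example when a freezer stock supplies much of one assay's volume. Concentrated glycerol activates ferrous mouse ADO, apparently by promoting cysteamine binding through both thiolate and amine. At 55%, rates well below KM rise around sevenfold, so a solvent difference can pass for a difference in enzyme quality.

Both of these batches, however, went through gel filtration into the same buffer. That removed any storage glycerol, and the old batch's original measurement followed the same procedure. Solvent cannot account for the gap. He also has no need to maximize turnover, because his rates are measurable and his question is relative.

He should subtract the enzyme-free background, confirm that the time courses are linear and report that the old batch retains about half its specific activity. Retiring it is reasonable. Measuring its ferrous iron content would help if he wants to know why it declined.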